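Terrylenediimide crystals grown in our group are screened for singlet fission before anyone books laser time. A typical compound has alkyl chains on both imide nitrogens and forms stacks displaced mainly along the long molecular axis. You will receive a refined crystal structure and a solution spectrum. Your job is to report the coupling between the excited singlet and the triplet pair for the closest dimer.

1. View the dimer with its chains intact. Atoms over the neighbour's π core can change the coupling while leaving excitation energies untouched.
2. Where there are contacts, keep at least ethyl and every contacting atom, in the crystal geometry. Hydrogen and methyl caps can miss the same contact and agree on a wrong answer.
3. Compute the monomer's ground, excited singlet, triplet and both ionic states. Mix both charge-transfer configurations into the singlet and triplet-pair states separately, because they usually supply most of the coupling.
4. Calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²) from those initial and final states' Hamiltonian and overlap elements. Try both excitons, since the dark one may dominate.
5. Compare with full chains at one affordable level, and extend the cap if V differs. In perylenediimides, trimming errors can reach about twofold and run in either direction. That limited computational experience may not transfer, so terrylenediimides need their own check.
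6. Treat crystals as tied unless their difference clearly exceeds the trimming error, which could otherwise decide their order.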